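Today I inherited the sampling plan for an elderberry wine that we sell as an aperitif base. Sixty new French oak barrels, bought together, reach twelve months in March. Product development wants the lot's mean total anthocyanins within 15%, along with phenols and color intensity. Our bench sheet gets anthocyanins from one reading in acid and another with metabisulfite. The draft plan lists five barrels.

I need a separate coefficient of variation (CV) for each measure. In grape wine of this age, phenols and color intensity vary about 3% among matched barrels, but anthocyanins calculated our way can vary 30–50%. Once about half the pigment has polymerized, subtracting the scaled sulfite-resistant color leaves so little that modest shifts in either reading loom large. Elderberry might behave differently, so I will treat those figures as a warning to check.

The count follows from n = (t × CV/15)², where t is the 95% value on n − 1 degrees of freedom. At 40%, I need thirty barrels, and the planned five give only ±50%. Repeating the readings will not remove differences between barrels.

At 10%, however, five would do, and HPLC or the pH-differential assay may get me there. Their 3–10% range rests on little evidence, and nobody knows why it is lower. I will therefore run one beside our assay on the same individual barrel samples before expanding the plan. My final report will give the interval actually achieved.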